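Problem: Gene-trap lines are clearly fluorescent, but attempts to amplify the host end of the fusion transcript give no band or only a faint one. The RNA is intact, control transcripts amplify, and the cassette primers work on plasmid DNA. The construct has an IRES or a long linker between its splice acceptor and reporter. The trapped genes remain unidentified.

Possible cause: Your primer sites may be missing from the mature RNA. Splicing can pass over the intended acceptor and use a cryptic one immediately before the reporter, without abolishing fluorescence. A faint band with the expected junction may represent only a minority of transcripts.

Remedy: Move the whole antisense primer set into the reporter's open reading frame, avoiding regions common to other markers. For 5' RACE, reasonable distances from the start codon are 200–300 bases for reverse transcription, 120–180 for the outer reaction and 50–100 for the inner. Sequence products regardless of size. Locate where each departs from the cassette upstream of the reporter, remove the cassette bases, and map the rest.

Verification: A real junction links a host donor to the base after a cassette AG. Flanking genomic PCR should place the insertion downstream of that donor, in the sense orientation.

Caution: This cause is not well documented across constructs. If the new products mostly retain your original primer sites, look for another fault.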